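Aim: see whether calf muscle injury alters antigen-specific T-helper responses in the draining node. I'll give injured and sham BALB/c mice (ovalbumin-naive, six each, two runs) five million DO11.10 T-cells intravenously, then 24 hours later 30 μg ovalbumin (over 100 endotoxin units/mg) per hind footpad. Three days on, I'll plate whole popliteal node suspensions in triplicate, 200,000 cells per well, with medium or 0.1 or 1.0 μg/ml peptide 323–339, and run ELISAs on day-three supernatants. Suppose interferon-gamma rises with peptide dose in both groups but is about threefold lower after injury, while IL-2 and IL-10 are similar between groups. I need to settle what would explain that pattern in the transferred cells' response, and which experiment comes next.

The wells contain host cells, and the ovalbumin carries endotoxin, so could the host be supplying the interferon-gamma? Secretion rises with peptide dose, whereas endotoxin-driven output would also appear in medium alone. Host T-cells specific for 323–339 start at roughly tens to hundreds per naive mouse and, after three days, remain vastly outnumbered by the transferred cells. Both groups also get the same endotoxin. The peptide-dependent response can therefore be attributed to the DO11.10 cells.

Similar IL-2 argues against a large loss of those cells or a general failure of activation, and similar IL-10 gives no support to increased IL-10-mediated suppression. The best explanation is that injury selectively weakens Th1 differentiation of the transferred cells in the draining node.

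Next I'll repeat the transfer, restimulate node cells briefly with peptide, and stain for CD4, the clonotype (KJ1-26), and intracellular interferon-gamma and IL-2. I expect similar numbers of DO11.10 cells after injury, with fewer making interferon-gamma or each making less.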